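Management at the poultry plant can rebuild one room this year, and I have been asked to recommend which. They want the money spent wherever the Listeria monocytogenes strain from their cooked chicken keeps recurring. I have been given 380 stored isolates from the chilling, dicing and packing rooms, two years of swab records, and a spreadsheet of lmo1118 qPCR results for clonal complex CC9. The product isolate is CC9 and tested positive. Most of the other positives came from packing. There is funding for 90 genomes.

Packing is the tempting answer, but that spreadsheet maps a gene. Members of a single clone can lack lmo1118 even though the product isolate has it. If a branch without it occupies the dicing room, I could recommend rebuilding the wrong place. Every negative stays in play until I can show that it is something else.

First, I'll list the plant's known complexes, falling back on those common in poultry processing, and inspect any old genomes for marker loss.

Second, I'll calibrate each assay with known positives and negatives at the DNA concentration of my samples. The Ct cutoff belongs just above the early true-positive cluster. Published cutoffs can let wrong-complex signals through, so intermediate values will count as unassigned.

Third, I'll retain the clear CC9 positives and test everything else for the other complexes, one at a time in descending frequency. Only a clear positive removes an isolate. Many unexpected complexes would make this less economical.

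Fourth, I'll confirm the species of the remainder and book their sequencing first. The other places go to CC9 positives across rooms and months, and a few excluded isolates to verify those calls. If 90 won't stretch, I'll sample both candidate groups in every room and label the rest unresolved.

Fifth, I'll call matches by genome-wide distance to the product isolate, whatever their PCR result.

Sixth, I'll estimate the share of CC9 missed as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. It could be negligible or approach a third, but evidence for heavy loss is thin, so I need our own figure. I'll search raw reads to distinguish deletion from PCR failure, because this region can assemble poorly.

Only then will I rank the rooms by how persistently confirmed matches recur, allowing for swabbing effort and the share of candidates sequenced.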